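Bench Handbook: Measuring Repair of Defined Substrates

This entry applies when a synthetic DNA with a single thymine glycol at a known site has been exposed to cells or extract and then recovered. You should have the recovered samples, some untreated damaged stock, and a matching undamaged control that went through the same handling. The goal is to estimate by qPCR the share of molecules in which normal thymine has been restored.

1. Design the test primer to extend exactly one nucleotide beyond the lesion, with A opposite the damage. Expect about five to six cycles of discrimination. Primers that stop earlier allow more unrepaired DNA to amplify, because the block is incomplete.
2. Choose Taq without proofreading activity. Proofreading erases all but about a cycle of the difference.
3. Screen ends from −1 to +2 (the lesion is 0) on pure damaged and undamaged stocks, because support for +1 is limited to one context. Keep the most selective primer that amplifies the control well.
4. Run ten touchdown cycles from 64 to 60 °C, then thirty at 60 °C, to lower background further.
5. Start with 1 attomole to 1 femtomole of template. Lower inputs invite false positives, and higher ones amplify during touchdown.
6. Verify that the complementary strand cannot amplify, since it would mimic repair.
7. Normalize to a lesion-free amplicon on the same molecule, then to the undamaged control, to account for recovery. Given near-perfect doubling, f = 2^(−ΔΔCt). Remove residual leakage with (f − b)/(1 − b), where b is the untreated damaged stock's f.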